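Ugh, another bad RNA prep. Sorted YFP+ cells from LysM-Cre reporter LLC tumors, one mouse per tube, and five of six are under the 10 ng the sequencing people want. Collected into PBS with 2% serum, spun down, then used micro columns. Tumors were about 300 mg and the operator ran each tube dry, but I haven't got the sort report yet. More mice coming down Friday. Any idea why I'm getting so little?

My bet is that you're losing cells in the spin after sorting. A 300 mg LLC tumor can give upwards of 100,000 YFP+ cells, usually enough for 10 ng, but sorted cells are fragile and pellet poorly.

Get the sort counts before Friday, since they separate the possibilities:

- If counts were high, suspect pellet loss. Sort straight into TRIzol LS, keeping three volumes per volume of sorted liquid, and precipitate with glycogen. For small volumes, RLT with beta-mercaptoethanol works, up to about 100 µl sample per 350 µl.
- If counts were below roughly 20,000, look at digestion, viability and gating. Mince finely, digest with collagenase and DNase for 30 to 40 minutes at 37°C, and set the YFP gate against a reporter-negative tumor. The reporter can also miss many myeloid cells inside tumors, especially neutrophils. This may not hold in LLC, so on Friday gate on CD11b, Ly6G and F4/80 first and check each population's YFP+ fraction. If it's low, sort by surface markers, unless you specifically need recombined cells.
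- If counts were high and a test prep of 50,000 cultured cells also fails, it's the extraction. Check that ethanol went into the wash buffers, and elute in about 14 µl.

Measure with a high-sensitivity Qubit assay or Pico chip, since NanoDrop is unreliable here. Neutrophils contain very little RNA, so granulocyte-rich samples will run low.

Keep those five preps and ask about a low-input library kit, as many accept 1 ng or less if the RNA is intact. Pool mice only as a last resort.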